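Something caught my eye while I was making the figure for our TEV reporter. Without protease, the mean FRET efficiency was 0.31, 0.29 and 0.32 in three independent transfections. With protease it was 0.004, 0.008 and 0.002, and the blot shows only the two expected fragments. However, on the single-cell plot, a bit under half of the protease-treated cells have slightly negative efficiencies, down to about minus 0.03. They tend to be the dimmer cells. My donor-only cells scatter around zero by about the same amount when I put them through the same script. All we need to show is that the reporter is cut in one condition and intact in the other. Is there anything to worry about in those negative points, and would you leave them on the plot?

There's nothing to worry about, and I would leave them on the plot. When the true efficiency is essentially zero, measurement noise puts about half the cells slightly below it. The calculation involves subtracting background and other estimated signals, so it can return small negative numbers, and dim cells scatter most because they have the fewest photons.

Your donor-only cells are the right check. They have no acceptor and cannot undergo FRET, yet they show the same spread through the same script. With means of about 0.31 and 0.005, consistent across three transfections, and only the expected fragments on the blot, you have shown that the reporter is intact in one condition and cut in the other.

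Keep the negative values in the averages too, since dropping them or setting them to zero would bias the protease mean upwards. There is no need to add a brightness cutoff to tidy them away.

For the figure, I would put the donor-only cells beside the two conditions, draw a faint line at zero and extend the axis to about minus 0.05. Show the cells as small, pale points with the three transfection means overlaid, and use those means for any error bars or statistics. One sentence in the legend will cover it: "Slightly negative values reflect measurement noise around zero, as also seen in donor-only cells."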